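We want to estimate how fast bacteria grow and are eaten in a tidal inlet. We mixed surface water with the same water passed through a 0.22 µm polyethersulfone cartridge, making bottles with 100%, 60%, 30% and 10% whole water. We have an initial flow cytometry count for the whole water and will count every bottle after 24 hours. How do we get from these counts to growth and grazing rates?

Begin with where the cells in a bottle come from. Let N be whole-water abundance and D the whole-water fraction.

The whole water contributes N × D. The diluent contributes cells too, because small or slender prokaryotes slip through the membrane. If a fraction f passes, it adds N × (1 − D) × f, giving:

N₀ = N × [D + (1 − D) × f]

Expect f to be about a tenth in coastal water. For polyethersulfone, start with 0.12 and allow 0.09-0.15. Other membrane materials differ.

Grazers are retained, so their relative abundance remains D. With growth rate µ and whole-water grazing rate g, net growth is:

k = ln(Nₜ/N₀)/t = µ − gD

Substituting the obvious starting value, N × D, credits growth with cells that were there all along. It adds this error to k:

ln[1 + f × (1 − D)/D]/t

At f = 0.12 over one day, the error is zero in whole water, 0.08 at 60%, 0.25 at 30% and 0.73 at 10%. Because it rises with dilution, it steepens the line and raises the intercept, inflating both g and µ.

The procedure follows from this.

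1. Count the filtrate with a threshold that captures dim cells, and divide by N to obtain f. The default rests on limited coastal data, so measure each batch at your working filtration volume.
2. Count every mixture at time zero and check it against the formula. Do not subtract the filtrate as a blank, since its cells belong in N₀.
3. Calculate k from measured counts and regress it on D. The intercept is µ and the slope is −g.
4. Incubate filtrate alone to see whether its cells grow. They are smaller than average and taxonomically different from retained cells, so the assumption of one µ across all bottles is only approximate.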